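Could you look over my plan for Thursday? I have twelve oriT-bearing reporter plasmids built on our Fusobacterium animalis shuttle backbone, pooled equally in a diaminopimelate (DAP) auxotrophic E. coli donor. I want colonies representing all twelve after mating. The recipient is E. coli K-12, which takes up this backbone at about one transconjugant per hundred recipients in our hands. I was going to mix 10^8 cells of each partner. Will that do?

The usual approach is to wash, mix and spot untreated cells, which can yield too few colonies when F. animalis is the recipient. Its efficiency of 10^-8 to 10^-7 calls for more cells and a trial of 12% ethanol for 15 minutes, washed out before mating. Your recipient, however, is E. coli, and you can expect about a million transconjugants. Recovering twelve constructs with 95% probability takes only 12 × ln(240), or about 66. Mate untreated cells as planned, plate dilutions on selective agar without DAP, and genotype colonies until you have all twelve.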